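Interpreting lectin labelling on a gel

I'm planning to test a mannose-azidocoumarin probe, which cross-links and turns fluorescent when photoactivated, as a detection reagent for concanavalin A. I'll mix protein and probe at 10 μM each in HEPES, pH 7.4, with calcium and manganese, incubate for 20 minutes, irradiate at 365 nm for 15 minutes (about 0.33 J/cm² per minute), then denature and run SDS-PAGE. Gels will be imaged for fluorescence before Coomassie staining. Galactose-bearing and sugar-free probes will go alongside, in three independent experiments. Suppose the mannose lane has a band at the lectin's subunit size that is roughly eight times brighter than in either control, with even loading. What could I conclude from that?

I'll first check whether enough probe can bind. Concanavalin A holds simple mannosides with dissociation constants of roughly 30–150 μM, with aromatic derivatives toward the tighter end. At 10 μM probe and subunit, that gives about 5–20% occupancy. Even if only a few percent of those complexes cross-link, a 10 μl load carries a few tenths of a picomole of label, which should be detectable on a fluorescence scanner. The metals and pH suit binding, and 20 minutes is ample for equilibration.

Then I consider the light. The total is about 5 J/cm², delivered at only 5.5 mW/cm². With an extinction coefficient of a few thousand or more, each probe absorbs roughly a hundred photons or more, so activation should be extensive, while heating and direct protein damage at 365 nm should be modest. Using up the azide simply ends the labelling.

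Most probe is activated while free, so could it label the protein by random collision? Some may, but a bound probe has protein right beside it, whereas a free one meets only micromolar protein amid water and buffer. More decisively, the galactose probe has the same photochemistry and nearly the same polarity, so it should give much the same background. Neither collisions nor brightness differences plausibly explain an eightfold excess. Unattached fluorescent products should run well away from the roughly 26 kDa subunit after denaturation.

I would conclude that the probe covalently and fluorescently labels concanavalin A in a mannose-dependent way, most likely through its carbohydrate-binding site, and works as a detection reagent for the purified lectin under these conditions. The ratio measures labelling selectivity, so it does not give an affinity, a labelling yield or performance in a mixture. Competition with excess methyl α-mannoside would confirm the site assignment.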